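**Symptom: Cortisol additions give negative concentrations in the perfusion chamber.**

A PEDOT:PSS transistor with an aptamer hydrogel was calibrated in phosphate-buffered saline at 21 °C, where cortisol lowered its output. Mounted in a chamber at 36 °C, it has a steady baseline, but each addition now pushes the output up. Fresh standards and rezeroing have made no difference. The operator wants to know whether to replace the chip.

**Likely cause:** The calibration belongs to another temperature. Cortisol is neutral, so the signal comes from the DNA changing shape. Warming can alter the unbound fold until binding extends a layer that it previously compacted. Rezeroing corrects an offset but cannot correct this reversal.

**Remedy:** Keep the chip and recalibrate it at 36 °C.

1. Stabilize it in the perfusion medium.
2. Apply increasing cortisol standards for about 15 minutes each, in triplicate, alongside a nonbinding-strand control.
3. Fit S = Smax·c/(K + c), preserving the sign of the output change S. Here c is concentration, Smax is the saturating change, and K is the half-response concentration.
4. Convert unsaturated readings with c = K·S/(Smax − S), using only the new fit.
5. Repeat on this chip at 21, 25, 30, 35 and 37 °C. Avoid operating near any temperature where the response vanishes, which can happen with binding intact.

**Confirmation:** Reversal is documented for very few aptamers, so check yours by nonfaradaic impedance. Cortisol should decrease gel capacitance where output rises and increase it where output falls.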